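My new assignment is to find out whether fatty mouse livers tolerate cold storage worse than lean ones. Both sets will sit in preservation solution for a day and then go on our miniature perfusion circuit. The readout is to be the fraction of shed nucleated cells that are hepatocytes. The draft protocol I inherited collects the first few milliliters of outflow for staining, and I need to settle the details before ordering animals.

If fat makes the injury severe, those livers might release intact hepatocytes mainly later on, and the opening milliliters could persuade me that fat is protective. I should divert that portion, recirculate for a fixed three hours, and stain the mixed reservoir before any flush. My score will be 100 × hepatocytes / intact nucleated cells, with raw counts beside it.

I am extrapolating from modest rat evidence. Before committing, I will test early, accumulated and final-flush samples from fresh, moderately injured and severely injured mouse livers to see which ranks them correctly.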